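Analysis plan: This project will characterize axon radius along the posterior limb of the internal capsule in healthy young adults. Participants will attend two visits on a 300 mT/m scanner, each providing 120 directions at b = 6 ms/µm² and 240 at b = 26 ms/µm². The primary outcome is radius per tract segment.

Because between-visit consistency cannot establish axonal origin, we will require agreement between spherical-mean (SM) and spherical-variance (SV) radii. Segment-averaged, normalized zeroth- and second-order harmonic norms will supply y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Each yields r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where κ = 7γ²G²δ/(48D₀) for gradient amplitude G and duration δ.

Paired differences unexplained by noise, dispersion or plausible diffusivities (D∥ = 2.0–2.6, D₀ ≈ 2.5 µm²/ms) will trigger reporting both as effective MR radii. Neither will count as glia-free: SV suppresses somas, yet processes may bias both upward, typically SM further.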